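Beam-break scoring is intended to estimate a mouse's sleep from spells in which it crosses no infrared beams. It serves reasonably for lean animals, yet can erase the additional sleep that brain recordings reveal in obese ones, perhaps because broad bodies interrupt beams with slight movements. In general, a rule developed in one group makes another seem more like that group than it is.

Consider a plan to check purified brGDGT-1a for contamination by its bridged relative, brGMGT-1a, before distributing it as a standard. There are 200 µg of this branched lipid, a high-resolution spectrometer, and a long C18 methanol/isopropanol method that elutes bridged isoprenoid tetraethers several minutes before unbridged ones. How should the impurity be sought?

Experience again comes from one group and the question from another, inviting a false resemblance. Isoprenoids correspond to the lean animals. A search guided by them would cover empty baseline ahead of the main peak and could pass a contaminated standard.

For unknown reasons, brGMGT-1a instead elutes just behind brGDGT-1a, peaking twice, about 0.4 and 0.7 minutes later. Search the main peak's tail first, extracting m/z 1019.994 within 3 ppm, and then the remaining trace. Use MS/MS to distinguish brGDGT-1b, which has the same formula but easily loses an entire alkyl chain. Because the offsets derive from one method, establish them locally with a characterised brGMGT-containing extract before declaring the impurity undetected.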